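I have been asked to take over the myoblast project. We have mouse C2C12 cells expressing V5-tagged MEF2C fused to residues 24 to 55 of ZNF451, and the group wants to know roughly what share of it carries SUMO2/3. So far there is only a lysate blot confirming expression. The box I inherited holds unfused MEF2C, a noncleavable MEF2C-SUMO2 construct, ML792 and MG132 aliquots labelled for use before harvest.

This module's output depends on available SUMO, since it uses one molecule for transfer and a second on the back of the E2. Blocking the proteasome strands SUMO2/3 on other proteins, which is probably why MG132 can reduce the modification. I could end up underestimating the very share I am after, so those aliquots stay frozen for the main experiment.

I will harvest untreated myoblasts at 36 hours into cold buffer with 20 mM N-ethylmaleimide and immunoprecipitate V5. My estimate is the fusion's SUMO2/3-to-V5 ratio divided by the same ratio for MEF2C-SUMO2. It will run high if molecules carry several SUMOs. Unfused MEF2C gives the baseline, and four hours of 5 µM ML792 should erase true conjugates.

The box lacks an inactive module. I need to mutate both SUMO-interacting motifs, because sparing one can leave activity in cells.

Support for skipping MG132 is narrow, and other groups' experience is mixed. MEF2C might really be degraded once modified, so I will test drug against vehicle on the side.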